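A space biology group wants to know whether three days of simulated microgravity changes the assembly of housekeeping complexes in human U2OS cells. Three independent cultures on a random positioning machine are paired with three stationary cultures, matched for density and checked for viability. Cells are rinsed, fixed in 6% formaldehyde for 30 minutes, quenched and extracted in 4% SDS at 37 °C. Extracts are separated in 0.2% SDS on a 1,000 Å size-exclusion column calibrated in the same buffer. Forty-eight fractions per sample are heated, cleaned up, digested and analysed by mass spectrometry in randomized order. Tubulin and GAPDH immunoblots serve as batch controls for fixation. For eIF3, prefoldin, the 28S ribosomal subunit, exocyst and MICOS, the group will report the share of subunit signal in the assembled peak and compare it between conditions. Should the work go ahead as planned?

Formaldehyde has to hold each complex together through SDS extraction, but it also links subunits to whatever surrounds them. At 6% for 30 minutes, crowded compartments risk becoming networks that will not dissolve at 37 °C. The opposite failure matters too, because SDS releases any subunit left unlinked. Do the controls show that fixation is adequate where each target lives? Tubulin and GAPDH are cytosolic, so they say little about MICOS in the inner membrane or the 28S mitoribosomal subunit in the matrix.

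Crowding alone cannot tell us which way the error will go, and the answer has had to be measured experimentally. Even after 6% formaldehyde, 28S proteins tend to emerge as monomers, while MICOS and the other three targets generally hold together. Insufficient linking probably explains this, although support for a general matrix effect is thin. An absent 28S peak would therefore say nothing about microgravity.

The group should proceed with the other four complexes and measure 28S in native extracts from an unfixed portion of each culture. Beforehand, one spare culture should be used to compare native and fixed 28S profiles, which would reveal the dissociation, and to check the fixed pellet for lost targets.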